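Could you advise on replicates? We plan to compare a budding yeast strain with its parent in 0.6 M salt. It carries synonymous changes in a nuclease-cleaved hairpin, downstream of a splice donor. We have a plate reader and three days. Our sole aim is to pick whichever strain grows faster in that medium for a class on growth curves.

Your edit removes one signal by writing new bases, and new bases can carry instructions of their own. Here they could form a splice acceptor, pair with the donor and probably send some RNA to decay. Rescue would then understate the contribution of cleavage.

That misleads only someone who uses growth to measure the cleavage pathway. You are choosing between two finished strains, and any added splicing is simply part of how one of them grows.

Go ahead with the ordinary comparison. Start three independent cultures of each strain on each day, match starting densities, and scatter their positions across the plate. Fit exponential growth rates, compare within days, and give the class the faster strain.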